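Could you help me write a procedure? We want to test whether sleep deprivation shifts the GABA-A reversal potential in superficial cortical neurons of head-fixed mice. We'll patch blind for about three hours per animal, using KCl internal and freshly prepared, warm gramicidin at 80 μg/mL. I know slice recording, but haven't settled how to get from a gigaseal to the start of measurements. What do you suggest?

That stage is an open-ended wait, during which you can't try anything else. Such waits need a stopping point matched to the process at hand. One carried over from a slower setting keeps you hoping long after the successful attempts would have finished.

Your slice training will suggest 30–60 minutes. With your solution in vivo, good patches reach about 50 MΩ within 10, for reasons that haven't been disentangled. The familiar allowance would throw away 20–50 minutes per failed cell and leave both groups short of neurons.

Just before recording, warm the internal to 37 °C and add gramicidin from a 4 mg/mL DMSO stock. Vortex for 40 seconds, sonicate for 20, and back-fill. Start timing at the gigaseal and check −10 mV steps every 30–60 seconds. Series resistance in MΩ is 10 divided by the transient's peak in nA. Expect a steep fall, which by itself doesn't mean rupture.

Begin measuring when resistance is steady below 100 MΩ. Patches still above that after 10 minutes reportedly never become useful. This is a working rule from a single laboratory, so plot your first attempts, and remake the solution if most fail. Write the 10-minute limit into the procedure for both groups, with a new pipette as the next step.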